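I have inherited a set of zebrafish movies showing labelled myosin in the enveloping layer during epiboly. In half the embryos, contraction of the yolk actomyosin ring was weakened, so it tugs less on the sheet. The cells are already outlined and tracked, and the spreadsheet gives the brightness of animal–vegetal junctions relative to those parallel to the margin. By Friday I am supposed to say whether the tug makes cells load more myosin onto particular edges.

Above all, I need a polarity strength for each cell that ignores which way the cell points. I will fit its mean junction intensities to I(θ) = m + a·cos2θ + b·sin2θ, measuring θ from the margin, and take A = √(a² + b²) before any averaging. Pooling a and b would let differently oriented cells cancel.

The spreadsheet ratio cannot settle this, because a tug can swing already bright edges towards the animal–vegetal axis and raise the ratio with no myosin added.

So I will compare A and dA/dt between stage-matched groups, with confidence intervals across embryos. Label dosage and imaging must match, and I want mean junctional density alongside. Shuffling intensities among each cell's edges will show how much A comes from noise.

Alignment gets its own plot of |δ|, where δ = ½·atan2(−b, −a). If the groups separate in A·cos2δ but not in A, that points to turning.

Reports disagree on whether pulling recruits myosin, so I should also check whether lengthening edges gain density faster than their unstretched counterparts.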